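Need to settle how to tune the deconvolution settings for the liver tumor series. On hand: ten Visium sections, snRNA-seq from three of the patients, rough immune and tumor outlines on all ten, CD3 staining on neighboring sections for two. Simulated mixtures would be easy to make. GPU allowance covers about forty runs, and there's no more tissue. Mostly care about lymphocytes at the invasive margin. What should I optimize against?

Optimize against the CD3 staining at the invasive margin, since it is your only independent measurement close to what you care about. Register it to the Visium sections, take a band about 500 µm either side of the tumor border, and score the Spearman correlation between predicted T cell abundance and CD3 cell density. Use bins of 200 to 300 µm, because individual cells won't match across sections.

Two sections are easy to overfit, so tune on one, check on the other, then swap. Use the outlines on the other eight to catch gross failures. Outlines can omit whole infiltrates, so before rejecting a setting for hotspots outside them, have those spots graded blind on the H&E, mixed with outlined and random ones. Simulations are useful for checking that lymphocyte types are separable, but miss the differences between nuclei and Visium.

I'd spend about 24 runs on twelve configurations across the two stained sections, ten on the final series, and keep six spare. Vary the reference first: coarse versus fine labels, with and without public liver tumor immune cells, since snRNA-seq often recovers few lymphocytes. If using cell2location, then try detection_alpha at 20 and 200, setting cells per spot from nuclear counts.

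Compare everything with a plain CD3D, CD3E and TRAC score. If settings tie, keep the defaults, and if none beats that score, use it for the margin analysis. CD3 won't validate B or NK cells, so report those more cautiously.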